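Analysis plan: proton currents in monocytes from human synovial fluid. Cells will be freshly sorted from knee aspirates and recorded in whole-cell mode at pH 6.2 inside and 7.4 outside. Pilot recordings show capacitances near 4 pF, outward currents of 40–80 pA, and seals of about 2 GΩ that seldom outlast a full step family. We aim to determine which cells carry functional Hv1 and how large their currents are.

Requiring Nernstian tail reversal would wrongly score genuine cells as negative, because leak biases such small tails toward zero. We will instead ramp from −60 to +150 mV over two seconds, subtract each sweep's own line fitted between −60 and −30 mV, and read near +145 mV. Identification will require stable current clearly above subtraction error, reversible reduction and a higher threshold in acidic bath, and finally inhibition by 200 µM ClGBI. These settings come from one mouse tumor model, so we will verify that the fitted segment is linear and below threshold.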